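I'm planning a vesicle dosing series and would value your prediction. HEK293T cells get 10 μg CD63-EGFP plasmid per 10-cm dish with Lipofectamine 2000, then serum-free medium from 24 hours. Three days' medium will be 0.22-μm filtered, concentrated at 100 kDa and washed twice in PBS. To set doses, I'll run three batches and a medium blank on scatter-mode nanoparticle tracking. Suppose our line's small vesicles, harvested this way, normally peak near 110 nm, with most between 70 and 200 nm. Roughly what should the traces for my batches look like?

Scatter-mode tracking sees every particle bright enough to detect, fluorescent or not, so the traces will describe the whole preparation. The 0.22-μm filter trims the large end, the 100-kDa membrane retains vesicles while letting much of the smaller protein through, and the instrument loses sensitivity to vesicles below roughly 50 to 70 nm. All of that also applies to your usual harvests, so what's new here is the CD63-EGFP.

Could overexpressing a tagged membrane protein change the size? EGFP is only about 4 nm long, and both ends of CD63 face the cytoplasm, so an ordinary terminal fusion ends up inside the vesicle and adds essentially nothing to its hydrodynamic diameter. Extra CD63 could alter how many vesicles are released, or nudge the balance between vesicle subtypes. Those subtypes overlap heavily in size, though, and a substantially different trace would require a new size class to dominate the counts. I'd expect any shift to be comparable to ordinary variation between preparations, roughly 10 nm or so, which wouldn't change how you set doses.

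The medium blank has had no contact with cells and contains no serum particles, so it should give few tracks and a low, ragged trace without a reproducible peak. Your three batches will probably differ more in concentration than in shape, so dose each from its own count.

I'd expect three similar traces, each with one main peak near 110 nm, roughly 100 to 120 nm, and most particles between 70 and 200 nm. Each should rise steeply on the small side and fall more gradually on the large side, putting the mean somewhat above the mode, with little beyond about 220 nm.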